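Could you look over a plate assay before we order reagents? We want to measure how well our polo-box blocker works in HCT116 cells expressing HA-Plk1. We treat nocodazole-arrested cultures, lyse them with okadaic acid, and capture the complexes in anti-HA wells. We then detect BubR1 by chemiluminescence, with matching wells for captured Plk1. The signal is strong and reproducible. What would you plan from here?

The customary calculation treats all lost BubR1 as displacement, but a third to over half of its signal may disappear indirectly. Blocking Plk1 probably dampens Cdk1, which primes BubR1, and neither nocodazole nor okadaic acid reliably prevents the loss.

First, change your detection target to phosphorylated PBIP1/CENP-U, a partner Plk1 primes for itself. Wells cannot show a mobility shift, so validate the signal against the slow band on a blot.

Second, add a line carrying blocker-resistant HA-Plk1. Alter a contact residue, and establish with purified protein that phosphopeptide still binds, with and without blocker.

Third, subtract blanks, divide phospho-PBIP1 by captured Plk1, and express treated wells as a fraction of vehicle wells. One minus that fraction is apparent inhibition. It should be near zero for the resistant line, where any decrease in binding is indirect or off-target.

Finally, blot the lysates, and ease the treatment if shifted PBIP1 diminishes.

Results elsewhere are inconsistent, so try both partners on both baits in a pilot plate before ordering in bulk.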